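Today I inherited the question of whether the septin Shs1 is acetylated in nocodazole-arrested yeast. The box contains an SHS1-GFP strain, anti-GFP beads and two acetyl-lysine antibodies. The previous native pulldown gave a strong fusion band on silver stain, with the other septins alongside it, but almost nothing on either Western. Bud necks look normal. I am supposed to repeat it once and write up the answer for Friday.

What catches my eye is that all the Shs1 examined so far had GFP on its tail. That fusion can lose most of its detectable acetylation and still join the complex, so repeating the preparation could simply repeat a false negative. Switching to triple-HA is no dependable fix, since even that small tag appears to reduce the signal.

I will use CDC11-GFP cells with SHS1 left untouched. After arresting them, I will capture the septins natively and wash with 300 mM sodium acetate and 0.5% NP-40. The eluate goes onto 7.5% gels to separate Shs1 from Cdc3, with one portion for silver and one for each antibody. An shs1 deletion carrying the same bait will tell me which band is mine.

The number I need is acetyl signal divided by recovered Shs1. The mechanism of the tag effect is unknown and its size is only roughly established, so I will run the old strain alongside. Friday's answer has to rest on the untagged band, or wait until I have it.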